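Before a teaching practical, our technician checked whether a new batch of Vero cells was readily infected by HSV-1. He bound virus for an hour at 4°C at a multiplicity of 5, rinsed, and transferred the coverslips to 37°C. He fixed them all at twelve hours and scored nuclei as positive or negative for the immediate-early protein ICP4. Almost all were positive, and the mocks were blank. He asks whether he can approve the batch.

A nucleus scores positive once its cell has been infected and has made enough ICP4 to stain. Cells cross that threshold at different moments during the first few hours, and the protein remains detectable afterward. The positive fraction therefore climbs and then levels off.

Those different starting times matter when closely spaced bulk samples are meant to represent separate stages. Controlling entry does not remove the spread, much of which seems to originate in the nucleus, so such work benefits from a rapid shift to 39°C and a multiplicity around 20.

These coverslips, however, were all fixed at twelve hours, well into the plateau. An early starter and a slow starter each count as one positive nucleus, and no stage is being assigned to either.

The ordinary reading is correct. The expected infected fraction is 1 − exp(−5), or just over 99%, which agrees with his staining. He can record the percentage for each coverslip, approve the batch, and run the practical at the same dose and temperature.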